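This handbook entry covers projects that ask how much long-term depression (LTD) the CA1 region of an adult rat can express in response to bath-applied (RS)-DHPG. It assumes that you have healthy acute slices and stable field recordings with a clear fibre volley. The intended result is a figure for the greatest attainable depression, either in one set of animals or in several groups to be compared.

1. **Go well beyond the customary 100 µM.** It yields only about half-maximal LTD, because the EC50 is around 120 µM dorsally and 70 µM ventrally. Give separate slices ten minutes of vehicle, 10, 30, 100, 300 or 1,000 µM, adding 3 mM for dorsal tissue. For a single concentration, use 1 mM.
2. **Dissolve the drug freshly in saline and check the pH.** At 1 mM, a 10 mM aqueous stock would dilute the saline by 10%.
3. **Standardise dorsoventral origin and cutting.** Both affect LTD.
4. **Plot EPSP slope against volley amplitude before treatment and 40 minutes afterwards.** This controls for fibre recruitment. LTD (%) = 100 × (1 − gradient after / gradient before).
5. **Fit a Hill curve with a free slope.** Separate extra sum-of-squares F tests on maximum and EC50 distinguish capacity from sensitivity.
6. **Require a well-constrained plateau, with the top two concentrations agreeing.** The guide values rest on sparse evidence from young adult males.
7. **Confirm stable volleys and blockade by mGlu1 plus mGlu5 antagonists.** Selectivity at millimolar concentrations is unverified.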